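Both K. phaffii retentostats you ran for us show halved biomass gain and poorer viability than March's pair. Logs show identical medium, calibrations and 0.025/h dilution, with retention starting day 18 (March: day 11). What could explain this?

My best bet is the extra week before retention, although the logs alone can't prove it.

1. In K. phaffii, a prolonged slow chemostat can raise maintenance and lower viability during retention, leaving less glucose for growth. The mechanism is unclear, but six extra generations make mutant takeover unlikely. Restart from frozen stock and switch at steady state on day 11, about seven volume changes. If equipment isn't ready, inoculate later.
2. Identical medium may have been older when used, with degraded vitamins or precipitated metals. Connect fresh feed at the switch.
3. Filters installed from the start had longer to foul, possibly causing overflow and cell loss, though this explains viability less well. Check volumes and plate the effluent.

Fit maintenance for each run, correcting for dead cells, and keep the pairs separate. I'd expect higher values in the day 18 pair. To confirm the cause, run both switching times side by side in duplicate on fresh medium.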